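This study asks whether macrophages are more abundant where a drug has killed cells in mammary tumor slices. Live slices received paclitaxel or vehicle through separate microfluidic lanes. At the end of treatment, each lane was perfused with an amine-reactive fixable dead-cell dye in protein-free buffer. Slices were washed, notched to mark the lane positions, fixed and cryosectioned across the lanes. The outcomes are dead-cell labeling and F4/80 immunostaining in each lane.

**Order of imaging.** The order depends on whether the label can move during staining. Hoechst and SYTOX Green bind DNA noncovalently and can spread to all nuclei when cryosections are wetted, so their patterns must be recorded dry. The amine-reactive dye used here is covalently attached to cellular proteins, and the excess was washed out. It will stay in place, so we will stain and image in the usual way.

**Acquisition.** Sections will be rehydrated, blocked, stained for F4/80, counterstained with DAPI and mounted. All channels will be captured in one session, with settings held constant across slides. Single-color controls will be used to check bleed-through.

**Measurement.** Lane centers will be located from the notches and device spacing, without reference to either outcome. Within strips of equal width and depth, dye-positive area and F4/80-positive area will each be divided by tissue area.

**Comparison.** Paclitaxel lanes will be compared with vehicle lanes in the same slice, and differences summarized per tumor. Tissue between lanes will not serve as an untreated control, because drug may have reached it.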